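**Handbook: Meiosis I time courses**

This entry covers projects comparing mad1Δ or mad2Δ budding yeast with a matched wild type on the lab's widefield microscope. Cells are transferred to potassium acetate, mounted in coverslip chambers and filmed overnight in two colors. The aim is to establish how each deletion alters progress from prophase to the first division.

Anaphase I is usually scored by Cdc14 release, but these mutants, unlike mad3Δ, often release it before metaphase kinetochore splitting, giving premature calls.

1. Image Rec8-GFP with Mtw1-tdomato, because cohesin loss still accompanies anaphase.
2. Log kinetochore reclustering and then splitting, because these mark prophase exit and metaphase entry.
3. Log anaphase when bulk Rec8 first falls sharply and stays low. Ignore the pericentromeric residue, which survives until meiosis II.
4. Report both intervals with the total, because slower metaphase entry can mask the shorter metaphase.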